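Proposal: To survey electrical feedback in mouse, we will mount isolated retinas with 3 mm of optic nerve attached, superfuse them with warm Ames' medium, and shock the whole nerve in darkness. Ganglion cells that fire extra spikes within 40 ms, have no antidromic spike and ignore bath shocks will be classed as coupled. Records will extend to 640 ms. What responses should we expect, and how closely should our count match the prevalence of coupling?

Review: Your classification treats any indirect-looking response as a message from a neighbour. When an entire pathway is forced to fire at once, though, the stimulation may itself leave cells more excitable. Their extra spikes would look much like transmitted ones.

A mouse cell affected in that way could meet all three criteria. Its response would depend on the nerve, and would need no antidromic spike. I would therefore suspect false positives, possibly enough to inflate the count badly.

The best guide I can offer is salamander, where nerve shocks can give antidromic spikes near 5 ms, raised firing for tens of milliseconds, and suppression for hundreds. Blocking gap junctions there generally abolishes the suppression and leaves the raised firing, which may partly be a change in intrinsic excitability. Thus the phase you intend to count is the weaker evidence of feedback. Whether mouse divides the same way has to be measured.

Include cells with resting rates above 1 Hz, so that a fall is visible, and give 100–200 shocks before and during 100 µM meclofenamic acid. Assess the early and late windows separately in each cell. If mouse resembles salamander, the late fall should disappear while the early spikes persist, and those spikes should then be dropped as your criterion for coupling.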